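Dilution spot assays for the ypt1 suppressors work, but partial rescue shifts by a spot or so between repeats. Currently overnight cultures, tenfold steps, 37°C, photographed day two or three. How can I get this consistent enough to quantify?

A one-spot shift is normal for partial rescue with tenfold steps, so use finer dilutions and tighten the inoculum, temperature and timing.

1. Dilute the overnights and grow them for at least two doublings at 25°C to an OD600 of about 0.5, because stationary cells vary in lag and heat tolerance. Keep selection for any plasmids.
2. Adjust to OD600 0.2, make threefold or fivefold steps, mixing well, and spot 4 µl on evenly dried plates of the same batch and volume.
3. Put wild type and the unsuppressed mutant on every plate, and spot a duplicate at 25°C as a loading control.
4. Incubate unstacked on the same shelf beside a thermometer. Try 34, 35, 36 and 37°C once, then use the lowest temperature that clearly stops the mutant, since half a degree can change partial rescue.
5. Photograph at one fixed time, such as 48 hours, with identical lighting and exposure.
6. In ImageJ, measure background-subtracted intensity at one unsaturated dilution and normalize to wild type on that plate. Use three or more independent isolates or transformants, repeated on three days.

If the suppressors differ too little to separate this way, measure liquid growth rates at a semipermissive temperature. Plating efficiency is the better measure if rescue changes colony number more than size.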